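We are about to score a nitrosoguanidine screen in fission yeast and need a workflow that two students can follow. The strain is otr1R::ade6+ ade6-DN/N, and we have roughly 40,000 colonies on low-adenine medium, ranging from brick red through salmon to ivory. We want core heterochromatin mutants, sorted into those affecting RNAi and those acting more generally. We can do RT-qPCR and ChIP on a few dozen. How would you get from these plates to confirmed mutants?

The decision that matters most is to pick the pinks that match clr4∆. Ivory looks like the strongest phenotype, but the color of complete loss depends on the endogenous ade6 allele. Cells lacking Clr4 are nearly white with ade6-m210 and distinctly pink with your ade6-DN/N.

1. Calibrate the color. Grow the parent and an ade6-DN/N clr4∆ strain on your screening medium, using the same time and temperature as the screen. The evidence comes mostly from one group and other labs' findings are mixed, so have the students work from these plates.

2. Pick the matches, leaving red and ivory colonies. Near-whites can carry mutations affecting Hsp90, Mas5 or RNA polymerase II transcription, and the chaperone mutants still have subtelomeric heterochromatin. Whiteness can even occur with a silent reporter, as when epe1∆ cells silence the pigment gene ade5. If you want noncanonical regulators too, store ivory isolates separately and check their reporter RNA by RT-qPCR.

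3. Restreak candidates beside both controls. Move markedly slow or temperature-sensitive growers on rich medium down the list, since those traits suggest chaperone defects. Avoid ranking by growth without adenine, where chaperone mutants beat clr4∆.

4. Sort the pinks by RT-qPCR for tlh or cenH. These transcripts climb strongly in general heterochromatin mutants and remain largely silent in RNAi and chaperone mutants.

5. Confirm by H3K9me2 ChIP at native dg repeats and tlh, relative to act1. General mutants resembling clr4∆ drop to background at both. Expect RNAi mutants to keep about a third to a half of the wild-type dg signal and to retain the mark at tlh. ChIP at the reporter cannot separate them, because both lose methylation there.

Color only enriches, and the share of pinks that will prove real is unknown, so freeze spare candidates. Recalibrate if you change the medium, allele or reporter site.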